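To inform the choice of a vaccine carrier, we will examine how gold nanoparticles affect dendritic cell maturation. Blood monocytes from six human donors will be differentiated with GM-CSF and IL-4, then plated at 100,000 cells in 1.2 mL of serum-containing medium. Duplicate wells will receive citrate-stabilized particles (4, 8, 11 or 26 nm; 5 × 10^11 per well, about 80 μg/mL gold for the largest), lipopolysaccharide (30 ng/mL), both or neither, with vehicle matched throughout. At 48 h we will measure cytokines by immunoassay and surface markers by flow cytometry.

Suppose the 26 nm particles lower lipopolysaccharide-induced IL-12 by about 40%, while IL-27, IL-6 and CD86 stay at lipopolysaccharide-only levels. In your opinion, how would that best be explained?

Let's start with what the immunoassay sees, which is antibody-accessible IL-12 left in the supernatant. If the cells were secreting normally, could gold make 40% of it disappear? The 26 nm particles offer roughly 10 cm² per well, enough to hold a few micrograms of protein, against nanograms or less of IL-12. However, milligrams of serum protein coat that surface hours before IL-12 appears. IL-12 would need a remarkable preference for coated gold, one not shared by IL-6 or its relative IL-27. That is possible but unlikely. Optical interference is a weaker candidate still, since a sandwich assay washes away the gold and a general artefact should affect the other cytokines.

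Next, could the particles simply reduce the effective stimulus by binding lipopolysaccharide? IL-12 needs strong stimulation, so it could fall before CD86 does. But we would probably need to lose much of the 30 ng/mL, despite competing serum carriers, and we would then expect some fall in IL-27 or IL-6. Their stability argues against this, and also against losing 40% of the cells.

Finally, is this an effect of diameter? At equal particle numbers, the 26 nm wells receive about 13 times the gold mass and nearly six times the surface area of the 11 nm wells. That is easily enough to explain why only the largest particles might act.

Our best explanation is a real, selective reduction in IL-12 production by cells carrying a substantial gold load, with lipopolysaccharide sensing and general maturation largely intact. IL-12, particularly p70, is tightly regulated and can fall independently of those other outputs, although these data don't identify the pathway. We can confirm this with IL12A and IL12B transcripts and recovery of IL-12 spiked into cell-free medium with gold. Before choosing a carrier by size, we should compare the particles at matched mass.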